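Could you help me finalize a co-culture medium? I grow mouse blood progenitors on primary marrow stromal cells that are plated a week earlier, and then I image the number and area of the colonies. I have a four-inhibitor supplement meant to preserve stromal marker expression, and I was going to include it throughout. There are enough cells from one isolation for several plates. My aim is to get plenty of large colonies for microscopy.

Let the colonies decide. Set up base medium, each inhibitor alone, and the complete supplement with the same stromal and progenitor preparations. Score colony number and area separately, and repeat with at least three independent isolations. Use a combination only if it exceeds both the base and its best component.

Well-preserved support cells need not grow good colonies, and useful compounds can disappoint together. The five-compound hepatocyte maintenance cocktail, for example, supports P. falciparum schizonts poorly although three of its components help individually. Whether your supplement behaves similarly is unknown until you compare.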